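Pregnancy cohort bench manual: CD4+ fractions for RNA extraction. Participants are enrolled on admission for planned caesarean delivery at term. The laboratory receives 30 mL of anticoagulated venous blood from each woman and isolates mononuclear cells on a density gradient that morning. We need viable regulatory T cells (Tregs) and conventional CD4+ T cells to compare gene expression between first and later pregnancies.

The usual sort takes Tregs as CD25-high CD127-low, and its weakness is that it misses any Treg expressing CD127. That matters in decidua, where CD25-high CD26-low gating with a broad CD25-low/intermediate comparator may serve better, although findings differ between laboratories and need local confirmation. This cohort supplies venous blood, in which CD127 separates the populations well. Use the standard gates.

1. Stain with a viability dye and antibodies to CD3, CD4, CD25 and CD127. Surface markers are needed because FOXP3 staining requires fixation, which kills the cells.
2. Prepare single-stain controls and fluorescence-minus-one controls for CD25 and CD127. These let you correct spillover and judge background.
3. Select lymphocytes, singlets, live cells and then CD3+ CD4+ events. This removes debris, doublets and monocytes, which also carry some CD4.
4. Plot CD25 against CD127 and gate Tregs as CD25-high CD127-low. Using both markers excludes many conventional cells that express some CD25.
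5. Gate conventional cells as CD25-low CD127-positive. Leave space between the gates so that borderline cells enter neither tube.
6. When setting up, fix a spare surface-stained aliquot from several participants and stain for FOXP3 and Helios. Double-positive cells provide an independent reference for gate placement.
7. Calculate purity as double-positive cells in the Treg gate divided by all cells in that gate. Calculate recovery as the same numerator divided by all double-positive CD4+ cells. Adjust using both, since a very tight gate can look clean while losing many Tregs.
8. Sort into chilled tubes and reserve a little of each fraction for the same intracellular stain. This confirms what was actually collected.
9. Lyse the remainder promptly to preserve RNA. Apply the same gating rules to both pregnancy groups so that handling does not create a difference between them.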